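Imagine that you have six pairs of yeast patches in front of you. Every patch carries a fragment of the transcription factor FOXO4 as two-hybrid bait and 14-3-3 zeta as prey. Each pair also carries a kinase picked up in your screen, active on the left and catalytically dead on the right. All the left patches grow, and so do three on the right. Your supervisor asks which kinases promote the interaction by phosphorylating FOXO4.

The prey is a 14-3-3 protein, and those bind a great many kinases. So picture a kinase holding the prey with one surface and FOXO4 with another. That bridge may be enough to trip a sensitive reporter. Now let the same kinase phosphorylate FOXO4 as well. What happens when you kill its activity? The yeast still grow. If you cross out those three hits, you may cross out your answer.

Here is what you do. First, repeat the patches, including dead kinases and empty prey. A hit goes only if it won't repeat or doesn't need the prey. When the dead form gives growth, write down that yeast did not require activity and that phosphorylation is undetermined.

Second, ask by co-immunoprecipitation whether the active and dead kinases bind 14-3-3. If they do, a bridge is believable, and phosphorylation is still possible.

Third, take every remaining hit into mammalian cells. You need FOXO4 plus active kinase, FOXO4 plus dead kinase, and FOXO4 plus empty vector, with comparable expression. Immunoprecipitate FOXO4, stain for phosphoprotein and total protein, and divide the first signal by the second.

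Fourth, offer equivalent lysates to immobilized recombinant 14-3-3, and measure captured FOXO4 relative to input.

Fifth comes the real decision. Does the active kinase beat both controls in both assays, by more than your replicates vary? Then it advances, whatever that right-hand patch did. Otherwise say "not detected", because a general stain can overlook one site on a heavily phosphorylated protein.

Sixth, titrate both forms against a FOXO-responsive reporter. Do the clearest candidates first, those that needed activity in yeast and don't bind the prey.

We have too little evidence to say how often the patches mislead, which is why you check each hit. And overexpression only nominates a kinase. You still need a non-phosphorylatable mutant for the site, purified proteins for directness, and perturbation of the endogenous enzyme for physiology.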